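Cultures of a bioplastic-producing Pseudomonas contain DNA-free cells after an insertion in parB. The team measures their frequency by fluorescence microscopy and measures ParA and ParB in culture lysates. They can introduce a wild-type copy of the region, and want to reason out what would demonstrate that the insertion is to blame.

Each empty cell arises from one failed division, whereas a band averages millions of cells. Equal averages can conceal different protein balance or timing, so normal bands need not imply normal segregation. P. aeruginosa parB integrants can indeed blot normally while segregation and motility stay defective, although the cause and generality are unknown.

It follows that the decisive test must recreate the original locus. Counterselect a second crossover, verify that vector, duplication and insertion are gone, and compare with parent, mutant and integrant under identical conditions. Recovery implicates the replaced region.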